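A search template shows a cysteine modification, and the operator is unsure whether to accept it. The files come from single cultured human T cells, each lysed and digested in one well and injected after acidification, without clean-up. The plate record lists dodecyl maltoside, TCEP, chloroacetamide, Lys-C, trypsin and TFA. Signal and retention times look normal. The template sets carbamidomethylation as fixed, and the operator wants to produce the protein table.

Switching the modification off merely because these are one-well digests would assign the wrong mass to cysteine peptides and lose most of them.

An unmodified-cysteine search belongs to a different preparation. When a minimal digest omits both reduction and alkylation, cysteine peptides can vanish through disulfides or oxidation. Adding DTT to the mix and acidifying promptly can recover them as free thiols, which a fixed modification would conceal. Success with that approach varies between laboratories, so anyone adopting it should check it against wells lacking DTT.

This plate received TCEP and chloroacetamide. The first reduces disulfides, and the second caps the thiols with carbamidomethyl groups. The cysteines are therefore already protected, and the template describes them correctly.

Leave carbamidomethylation fixed at +57.021 Da on cysteine and run the normal search with the usual false discovery rate control. During routine quality review, confirm that cysteine-containing peptides appear, and then export the protein table. Neither added DTT nor a repeat preparation is needed.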